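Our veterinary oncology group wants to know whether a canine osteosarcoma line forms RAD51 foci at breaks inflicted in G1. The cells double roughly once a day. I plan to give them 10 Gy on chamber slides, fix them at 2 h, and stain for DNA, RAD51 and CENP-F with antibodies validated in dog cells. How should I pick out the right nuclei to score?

Select CENP-F-low, 2N nuclei, but also score them in a culture that cannot divide, since staining reveals only the phase at fixation. In normal human fibroblasts, cells irradiated before mitosis can turn up in G1 with RAD51 foci. Your line may do this more or less often, so test it.

Prepare drug and vehicle chambers on irradiated and sham slides. Start with nocodazole at 50 ng/mL, applied 1 h before the dose and left on until fixation. On those same slides, check that it abolishes anaphases and telophases without weakening S/G2 foci. If it fails either test, try a different mitotic inhibitor or live tracking.

Should early S cells or cells slipping out of arrest resemble G1, try keeping EdU in the medium throughout and excluding labeled nuclei as well. A short pulse cannot replace the block, because it misses cells that have finished replication.

If the verified block leaves the G1 signal unchanged, regard carry-over as negligible. If it removes part, assign at most the rest to G1. If it removes everything, treat the foci as carry-over and make the block routine.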